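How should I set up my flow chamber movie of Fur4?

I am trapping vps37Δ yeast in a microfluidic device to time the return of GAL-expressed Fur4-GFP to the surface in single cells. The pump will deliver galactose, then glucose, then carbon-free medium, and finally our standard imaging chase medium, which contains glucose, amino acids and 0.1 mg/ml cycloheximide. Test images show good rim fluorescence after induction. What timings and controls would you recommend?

The cycloheximide in your last reservoir matters more than any timing. At that concentration, internalized Fur4 stays inside vps37Δ cells, although they recycle it efficiently without the drug. You would be filming cells in which the event had been blocked. Glucose repression of your promoter already limits new synthesis, so make up drug-free medium and run the device as follows.

1. Supply galactose for about 90 minutes and glucose for 20. Record each cell's background-corrected rim intensity as its baseline.
2. Perfuse carbon-free medium for about an hour, until the rims disappear.
3. Switch one chamber to glucose alone and a separate chamber to glucose plus cycloheximide. The first gives your measurement, and the second is a blocked control.
4. Capture frames that include 3, 10, 30 and 60 minutes, and calculate 100 × rim intensity / baseline.
5. Repeat the schedule in flasks and measure radiolabeled uracil uptake as a percentage of its pre-starvation value. This checks that the rims represent working surface permease.

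Expect recovery only without the drug. Wild type will not serve as a positive control, because it delivers Fur4 to the vacuole.

Your old medium becomes useful if you later ask why some mutant retains Fur4. Having confirmed the block, start mutant and wild type with bright rims and give either cycloheximide or 40 µg/ml uracil for up to two hours. In matching drug-treated flasks, compare slopes of log percent initial uptake against time. Slower loss suggests impaired internalization, whereas a delay confined to uracil suggests extra recycling. As these are different triggers, check that surface ubiquitination is normal and that the mutation does not increase an ESCRT mutant's 5-fluorouracil sensitivity. A small entry defect could still go unseen.

The mechanism of the block is unknown, so repeat the two-chamber comparison whenever you change cargo, strain or inhibitor.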